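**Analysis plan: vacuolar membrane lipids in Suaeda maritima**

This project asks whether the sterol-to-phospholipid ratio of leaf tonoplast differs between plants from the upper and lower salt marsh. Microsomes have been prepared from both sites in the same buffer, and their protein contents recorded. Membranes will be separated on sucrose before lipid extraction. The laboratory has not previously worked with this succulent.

The collection window will be fixed only after tonoplast has been located. Conventional harvesting above 22% (w/w) sucrose would miss most tonoplast in Salicornia bigelovii shoots, where it lies at an estimated 26–31% (1.11–1.13 g/mL). Evidence from that one species cannot establish its position in Suaeda, but a similar loss would leave us analyzing unrepresentative lipids.

Microsomes from each site will be centrifuged through continuous 20–45% sucrose for 14 hours at 100,000 × g and 4°C. Twelve equal fractions will be read by refractometry and probed for V-ATPase, together with plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers.

With equal volumes blotted, each fraction's tonoplast share will be its V-ATPase signal divided by the sum across fractions. Signal per milligram will be reported separately, since enrichment does not show recovery.

Preparative steps will sit just either side of the measured peaks, and lipids will be extracted from the interface between them. Any site difference that tracks contaminant markers will be reported as unresolved.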